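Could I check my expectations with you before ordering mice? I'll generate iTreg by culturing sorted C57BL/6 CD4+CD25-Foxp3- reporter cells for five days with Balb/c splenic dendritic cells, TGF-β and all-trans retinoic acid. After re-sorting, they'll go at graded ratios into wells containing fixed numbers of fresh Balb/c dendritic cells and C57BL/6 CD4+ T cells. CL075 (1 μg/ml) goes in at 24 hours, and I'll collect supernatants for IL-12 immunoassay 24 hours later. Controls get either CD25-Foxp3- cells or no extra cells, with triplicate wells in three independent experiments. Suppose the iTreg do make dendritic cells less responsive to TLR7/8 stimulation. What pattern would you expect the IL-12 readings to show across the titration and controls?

Let's start with what this assay relies on. Cytokine per well tracks responsiveness most simply in robust cultures, such as marrow-derived or monocyte-derived dendritic cells, where producer numbers stay similar and the cells carry the relevant receptor. Do fresh mouse splenic cells meet those conditions?

They survive less well, so we might worry that iTreg kill them or reduce survival signals, lowering IL-12 simply by removing producers. However, spontaneous death affects every arm, every well contains alloreactive CD4 cells that can provide support, and CL075 arrives after only a day, with much of the secretion following within hours. To explain a fourfold fall, we would need roughly three quarters of the producers to disappear relative to controls. Some extra loss is plausible, but that much is less likely than modulation. A viable dendritic cell count at harvest would size its contribution.

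Next we check the receptor. In mice, CL075 acts mainly through TLR7, which is scarce on the CD8α subset best at making IL-12p70. Other splenic subsets respond, though, and the T cells supply CD40 ligand and IFN-γ. We should have a usable signal, with p40 considerably stronger than p70.

Could extra cells suppress merely by crowding the well? Our Foxp3-negative titration addresses that, and over 48 hours those cells are more likely to add help. Meanwhile, the iTreg have already been selected on Balb/c antigens, so they should engage the dendritic cells during the day before stimulation.

Under your assumption, we expect IL-12 to fall progressively as iTreg numbers rise, approaching the no-extra-cell value at the lowest ratios and perhaps reaching a floor at the highest. Wells without extra cells should stay high, and those given CD25-Foxp3- cells should be similar or somewhat higher, with no comparable decline. The design is suitable for showing that pattern.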